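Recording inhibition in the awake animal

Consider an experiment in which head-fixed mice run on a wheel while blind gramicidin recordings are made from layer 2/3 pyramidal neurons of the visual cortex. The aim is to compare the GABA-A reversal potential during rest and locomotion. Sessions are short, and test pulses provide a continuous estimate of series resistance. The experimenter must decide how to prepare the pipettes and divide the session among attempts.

Each seal should be given 10 minutes to fall below 100 MΩ. Just before use, warm the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin A to 80 μg/mL from a 4 mg/mL DMSO stock. Vortex for 40 seconds, sonicate for 20, and back-fill.

With this mixture, successful patches reach roughly 50 MΩ within 10 minutes of the gigaseal. The timing comes from one setup using urethane-anesthetized young adult mice, and the method also works in awake animals. Practical experience suggests that slower patches do not become usable, so the 30–60 minute wait customary in slices probably costs 20–50 minutes per failure. The cutoff has not been shown to outperform waiting, since slow patches may simply be abandoned or lost before maturing.

Rapid access does not itself indicate rupture. Expect a reversal potential near −60 mV in awake mice, and discard cells showing a sudden, lasting shift toward 0 mV.

At 10 minutes, let any patch below 100 MΩ stabilize and then record. If it is still above, change the pipette.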